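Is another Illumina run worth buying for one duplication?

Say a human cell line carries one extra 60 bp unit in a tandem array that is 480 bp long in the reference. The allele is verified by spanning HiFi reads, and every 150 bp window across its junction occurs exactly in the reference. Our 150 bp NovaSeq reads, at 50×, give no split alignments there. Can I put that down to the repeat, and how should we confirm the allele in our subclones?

Most people would blame the identical repeat copies and switch to longer reads, and here that is correct.

That explanation goes wrong when it is inferred from missing split reads alone. Many human duplications have junctions that short reads could recognise, yet too few accurate reads cross them. You, however, already have a verified allele whose junction windows all occur exactly in the reference.

A perfect 150 bp read from that junction therefore aligns from end to end without a mismatch. Splitting it cannot improve its score, so the aligner has no reason to split it. Another run would supply more of the same windows, and looser caller thresholds would not make them informative.

Write that the junction is indistinguishable from the reference at this read length, and skip the extra Illumina run. For the subclones, use accurate long reads that cover the whole array and anchor in unique sequence on both sides. Score an array of 540 bp as the duplication and one of 480 bp as the reference allele.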